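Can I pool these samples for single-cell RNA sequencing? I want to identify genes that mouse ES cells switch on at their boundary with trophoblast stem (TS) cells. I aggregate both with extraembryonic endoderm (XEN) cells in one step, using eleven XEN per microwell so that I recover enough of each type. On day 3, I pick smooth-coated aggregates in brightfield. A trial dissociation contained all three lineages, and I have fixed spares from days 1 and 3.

First establish that the boundary exists. Recovering three lineages does not tell you which cells touched. ES binds XEN in preference to TS, and eleven XEN cells may be enough to encase it during the first day, with TS clinging outside. Those aggregates can have smooth coats, and sequencing them could wrongly suggest that ES barely responds to TS contact.

Stain your spares for Oct4, Cdx2 and Gata4 and take confocal stacks. Look for ES fully wrapped on day 1 and for XEN lying between ES and TS on day 3.

If you find this, reseed with six ES, sixteen TS and four or five XEN, which should leave ES surface free for TS. Run eight and eleven XEN alongside, because the effect is thinly documented and reports from other labs are mixed. Do not reject partial coats on day 1.

Using live lineage labels, collect only day 3 structures with touching ES and TS compartments inside a common XEN layer. Expect most to fail, and seed more microwells to get enough XEN for sequencing.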